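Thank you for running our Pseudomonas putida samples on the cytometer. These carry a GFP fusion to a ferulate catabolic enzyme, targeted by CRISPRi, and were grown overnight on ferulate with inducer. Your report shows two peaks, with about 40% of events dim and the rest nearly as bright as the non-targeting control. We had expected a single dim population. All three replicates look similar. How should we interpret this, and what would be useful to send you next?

The bright 60% are most likely cells that escaped repression and were enriched overnight, because growth on ferulate favours keeping the enzyme. Similar replicates could reflect mutants in a shared starter, although uneven, reversible induction is also possible.

To distinguish these, please send:

1. Cultures from three fresh colonies, induced on succinate plus ferulate to relax selection. A single dim peak would implicate selection.
2. Ferulate cultures sampled at 0, 4 and 8 hours after induction and overnight, to show whether bright cells take over. Induce one set at inoculation and another in early exponential growth, with more than three doublings left (stable GFP can need over six). Waiting may improve knockdown, possibly because induction during lag favours weakly repressed cells.
3. Several colonies recovered from the mixed cultures, regrown without inducer and then reinduced. Uniformly bright clones suggest mutations, so sequence their dCas9 and guide. Renewed splitting suggests uneven induction, so try more inducer.

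Include non-targeting and GFP-free controls in each medium, since succinate may itself lower expression.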